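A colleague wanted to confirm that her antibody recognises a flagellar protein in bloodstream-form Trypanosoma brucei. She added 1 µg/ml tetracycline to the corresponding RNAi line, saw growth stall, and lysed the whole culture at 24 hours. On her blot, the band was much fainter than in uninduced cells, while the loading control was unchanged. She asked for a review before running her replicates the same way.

Her induction is appropriate. A dose this large matters when cells are washed and expected to resume growth, because residual inducer could extend the knockdown. That kind of experiment calls for doxycycline titrated to the lowest fully arresting level, beginning near 300 pg/ml. Here the entire culture became lysate, so there is no recovery period for carryover to distort. The fading band supports the antibody's specificity. She should run the replicates at 1 µg/ml tetracycline, loading equal cell numbers and keeping both controls.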